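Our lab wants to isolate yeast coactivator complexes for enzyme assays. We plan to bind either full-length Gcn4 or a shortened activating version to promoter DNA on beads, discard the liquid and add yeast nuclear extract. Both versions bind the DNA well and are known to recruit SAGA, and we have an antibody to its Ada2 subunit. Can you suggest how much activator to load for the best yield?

Find the amount separately for each version by measuring Ada2 recovery. More activator can yield less coactivator, even below DNA capacity and after unbound protein is discarded, and similar DNA binders can peak several-fold apart. Whether Gcn4 does this is uncertain, so check before scaling up.

With all other conditions final, carry twofold steps from about 0.06 to 4 µg through extract incubation and washing, including activator-free beads. Use the least protein that brings background-corrected Ada2 near its maximum, expanding the series if the best result sits at either end. Keep the two amounts even if they differ.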